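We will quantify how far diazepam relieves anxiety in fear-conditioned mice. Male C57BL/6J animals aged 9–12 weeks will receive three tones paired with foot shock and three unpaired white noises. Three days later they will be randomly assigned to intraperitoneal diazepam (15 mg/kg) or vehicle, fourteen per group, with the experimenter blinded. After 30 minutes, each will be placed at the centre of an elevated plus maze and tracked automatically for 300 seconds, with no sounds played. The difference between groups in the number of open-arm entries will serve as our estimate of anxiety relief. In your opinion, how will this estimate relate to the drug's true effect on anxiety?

An open-arm entry requires both willingness to enter an exposed space and the ability to walk there, so the main question is whether this dose affects movement. Anxiolytic doses of diazepam in mice are typically around 0.5–2 mg/kg. At 15 mg/kg, marked sedation and ataxia are expected, and these will be well established at 30 minutes. Treated mice will probably enter few arms of either kind, and some may barely leave the centre. Randomisation and blinding cannot remove this bias, because only the drug group is sedated. Switching to percentage open-arm time would not rescue it either, since an immobile mouse scores according to where it happens to stop.

A better design would test roughly 0.5, 1 and 2 mg/kg, confirm that distance travelled and closed-arm entries are preserved, and report open-arm entries and time as proportions.

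As designed, the estimate will very likely understate any true anxiety relief, and it may well be negative, making diazepam appear to increase anxiety.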